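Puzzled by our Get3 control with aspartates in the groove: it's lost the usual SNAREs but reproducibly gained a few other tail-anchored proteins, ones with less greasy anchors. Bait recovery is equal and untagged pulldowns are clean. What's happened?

Most likely you've shifted Get3's preference rather than killed it. Aspartates make the groove less hydrophobic and more negative, which would reject greasy SNARE anchors but could suit more polar ones. Look first for a histidine near the middle of the gained anchors. In mammalian Get3 (TRC40), the L190D/I193D groove loses ordinary clients but retains golgin-84, CASP and giantin, which share one. Charge attraction is the likely but unproven reason, and it may not extend to lysine, arginine or yeast Get3. Equal bait and clean untagged pulldowns argue against loading or bead background, though they don't establish that binding is in the groove.

I'd consider three explanations, in this order:

1. The groove has new specificity. Compare the gained and lost anchors for hydrophobicity and charge, then swap anchors between one of each. If binding follows the anchor, replace its histidine or other basic residues, or raise its hydrophobicity with two or three leucines. Test the flanks separately, since a basic tail could simply be sticking to the new acidic patch. Also put lysines at the same groove positions. Losing a gained client then suggests charge-sensitive groove binding, while retention by both mutants suggests another binding mode.
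2. The mutant is free to pick up weak clients. Wild type may bind these proteins too, but normally be occupied by better substrates or release them quickly. In that case, purified wild type should bind them about as well when each is offered alone, and a SNARE anchor should compete them off.
3. The association is indirect. The mutant may accumulate with Get4, Get5 and Sgt2, or with chaperones carrying these proteins. Blot the eluates for those partners and repeat without Sgt2. Check the mutant by size exclusion too, because Get3 can form larger assemblies with holdase activity.

The quickest way to separate these is to translate one gained client and one SNARE individually in a purified system, with wild-type or mutant Get3 titrated over roughly 0.1 to 5 µM. A gain that persists there supports a direct change in specificity. Keep nucleotide conditions matched and avoid detergent, which can strip anchors from the groove.

Meanwhile, treat this mutant as a negative control only for the SNAREs you've tested. For the others, use the client with its anchor deleted, or validate a different groove mutant, such as the lysine version, across the panel. Don't substitute ATPase-dead D57N, which traps substrates.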